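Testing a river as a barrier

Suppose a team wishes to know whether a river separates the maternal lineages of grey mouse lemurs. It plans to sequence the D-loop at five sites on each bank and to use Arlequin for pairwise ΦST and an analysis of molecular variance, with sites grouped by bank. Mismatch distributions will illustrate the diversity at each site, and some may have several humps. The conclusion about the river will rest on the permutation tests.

Multiple humps cause trouble when an expansion is being dated. In strongly structured populations of this lemur with two nonzero peaks, the single spatial expansion model passes its test yet describes only one, and τ reflects whichever prevails at a site.

The river analysis uses neither that fit nor τ. It partitions sequence variation within sites, among sites and between banks, and the histograms serve only as illustrations. The team should therefore obtain ΦST and the variance components, test them by permutation, and read a significant between-bank component as differentiation across the river in the ordinary way.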